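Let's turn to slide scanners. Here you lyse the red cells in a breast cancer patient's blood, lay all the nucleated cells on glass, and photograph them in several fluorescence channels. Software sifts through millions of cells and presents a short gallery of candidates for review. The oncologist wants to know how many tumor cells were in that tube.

If the software vetoes CD45-positive cells, some real tumor cells may never reach your gallery, because they can acquire CD45 from leukocyte vesicles. Stain CD3, CD14, CD16, CD19, CD20 and CD56 in one color instead. Count EpCAM-positive cells lacking that color, letting CD45 merely label two subsets. Then open a second gallery for EpCAM-positive cells showing it, since tumor cells can also bear CD3, CD14 or CD16. Inspect those for doublets and ordinary leukocytes, and ideally pick them for copy-number profiling, before accepting or rejecting any. Report all three groups.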